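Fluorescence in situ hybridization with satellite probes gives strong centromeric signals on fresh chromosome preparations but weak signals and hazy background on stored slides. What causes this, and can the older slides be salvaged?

The likeliest cause is ageing in air, as storage hardens chromatin, restricting probe access, while humidity and oxidation degrade DNA and increase background. Many slides can be rescued because satellite targets are so abundant.

Check one without probe first. Haze there indicates autofluorescence, so try a far-red label. If DAPI outlines remain crisp, rehydrate in 2× SSC, treat with RNase A, and digest with 0.005% pepsin in 10 mM HCl for 3 to 10 minutes at 37°C. Rinse, postfix in 1% formaldehyde for ten minutes and dehydrate. Try denaturing for one or two minutes longer, hybridize overnight, and include a fresh control slide.

If chromosomes look hollow or ragged before treatment, make new preparations. Store future slides sealed with desiccant at −20°C, warming them before opening.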